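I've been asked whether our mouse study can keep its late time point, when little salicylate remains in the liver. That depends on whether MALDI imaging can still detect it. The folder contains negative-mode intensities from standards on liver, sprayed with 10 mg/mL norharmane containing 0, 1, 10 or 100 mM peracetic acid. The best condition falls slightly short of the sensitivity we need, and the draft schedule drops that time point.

I can't drop it yet, because these levels skip the region near 5 mM where signal may roughly double. Little help at 1 mM and harm from 10 mM upward are what I'd expect anyway. I'll spray 0, 2, 3.5, 5 and 7 mM over triplicate salicylate spots on liver, compare raw m/z 137.02 intensities and check the tissue microscopically for the fine, even crystals that accompany enhancement. The gain isn't guaranteed on our sprayer, so I'll remeasure the detection limit with the best coating before deciding the schedule.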